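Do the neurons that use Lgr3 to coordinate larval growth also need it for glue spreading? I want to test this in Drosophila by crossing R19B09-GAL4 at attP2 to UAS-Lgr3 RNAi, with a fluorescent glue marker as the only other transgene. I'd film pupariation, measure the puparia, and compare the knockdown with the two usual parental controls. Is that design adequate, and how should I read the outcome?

Yes, it is adequate. The thing to look at in a glue spreading experiment is which Lgr3 fragment the driver contains. Constructs carrying R18A01 disrupt the behavior without any effector, although the puparia look normal. That can mimic a knockdown effect or conceal a rescue, and it calls for a different driver. Yours is R19B09 at attP2, which leaves spreading intact, so you can run a standard knockdown.

1. Cross the driver to the RNAi line, and cross each parent to the matching background stock. Give all three groups the same glue marker, food, temperature and density so that they are comparable.

2. Include a positive control if you can. Knocking down Lgr3 with R48H10-GAL4 elongates puparia and abolishes spreading, so it will show whether your RNAi line and filming can reveal a defect.

3. Collect wandering larvae from several independent vials and record them through pupariation. Score spreading as present or absent without knowing the genotype.

4. Photograph the same animals afterward and calculate puparium length divided by width. Analyze shape and behavior separately, comparing the knockdown with each parental control and giving confidence intervals.

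5. Check that the RNAi works in your target cells. These neurons need Lgr3 to delay development in response to Dilp8, so an effective knockdown should reduce the delay that follows imaginal disc damage. Use a separate batch of larvae for this.

If spreading falls below both controls, confirm it with a second, nonoverlapping RNAi and conclude that the behavior needs Lgr3 somewhere in the R19B09 pattern. If spreading stays normal while the checks work, conclude that a knockdown strong enough to affect the growth response spares this behavior. Keep your driver and set up the crosses as planned.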